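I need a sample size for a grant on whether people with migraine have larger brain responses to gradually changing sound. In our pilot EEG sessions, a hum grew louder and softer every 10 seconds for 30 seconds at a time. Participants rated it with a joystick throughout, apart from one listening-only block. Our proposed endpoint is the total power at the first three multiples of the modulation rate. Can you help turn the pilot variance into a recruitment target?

Settle the endpoint first, or you could power the project to detect differences in joystick use. Ongoing rating can raise the 0.2 and 0.3 Hz peaks while leaving 0.1 Hz nearly unchanged. Make 0.1 Hz your default.

Check that your high-pass cutoff was about 0.02 Hz or lower. Then strip out the brief responses to each swell, which can counterfeit that peak. For every trial, take a 0.5-second moving mean, then filter a copy of it with a 2-second median and a Gaussian (1-second full width at half maximum). Subtract the moving mean from the original and add the filtered copy.

Score trial-averaged log power at 0.1 Hz minus its mean at 0.067 and 0.133 Hz, using predefined central electrodes. Since supporting evidence is sparse, compare your two block types at each frequency. Keep a harmonic only if the listening block retains it, and take it from there.

Calculate recruitment from these scores' variance and your smallest meaningful difference only if scores reliably exceed zero and intertrial phase coherence exceeds chance. Otherwise, state that the pilot found no reliable slow response and reconsider the stimulus.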